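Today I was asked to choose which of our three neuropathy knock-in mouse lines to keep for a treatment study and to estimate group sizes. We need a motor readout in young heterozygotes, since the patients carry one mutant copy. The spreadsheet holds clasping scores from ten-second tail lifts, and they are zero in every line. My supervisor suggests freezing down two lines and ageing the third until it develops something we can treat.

Before dropping any line, I need to film heterozygotes and wild-type littermates through a single six-minute suspension each. Mild disease can leave the legs spread for the opening minute or two and then slowly bring them together, while wild types mostly stay open. Those zeros could be hiding the very endpoint we need.

Once the duration is approved, I will use a fixed support, keep the abdomen in view, and stop for distress. Working blind, with landmarks and frames chosen beforehand, I will average each animal's hindlimb angle over 1–2 and 4–5 minutes. The late deficit will guide my choice, provided rotarod and nerve conduction support it. These windows come from just one model, so I will inspect each minute too.

For 80% power at a two-sided 5% level, I need roughly 16 × (SD/d)² mice per arm. SD is the standard deviation of our wild types' late angles, and d is the improvement worth detecting, in degrees. I will allow more animals if the mutants vary more.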